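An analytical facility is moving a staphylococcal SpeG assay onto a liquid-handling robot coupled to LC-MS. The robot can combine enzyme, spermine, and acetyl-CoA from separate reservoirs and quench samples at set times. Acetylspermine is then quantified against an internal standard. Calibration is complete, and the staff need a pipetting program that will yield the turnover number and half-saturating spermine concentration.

Measured product is the rate integrated from mixing to quenching, so it reflects the enzyme's starting state on any detector. Spermine also binds between SpeG subunits, apparently activating them. Dispensing spermine-free enzyme last can therefore produce sigmoidal curves and an efficiency around a thousandfold too low. It follows that the robot should include spermine in every enzyme dilution, hold enzyme at each test concentration until longer holds change nothing, and dispense acetyl-CoA last. Count the spermine carried over. Since the mechanism and the gain from this step alone remain uncertain, also program an otherwise identical series started with spermine-free enzyme.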